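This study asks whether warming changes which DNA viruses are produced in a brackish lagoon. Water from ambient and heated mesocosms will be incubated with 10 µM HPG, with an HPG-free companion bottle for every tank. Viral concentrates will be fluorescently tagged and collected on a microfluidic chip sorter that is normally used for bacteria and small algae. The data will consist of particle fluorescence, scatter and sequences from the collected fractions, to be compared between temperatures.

The targets are single virions, whose signals will lie close to this sorter's noise floor. A 15–30 minute click reaction suited to cells could exclude many of them from the gate. The default will therefore be six hours of oxygen-free labeling with highly diluted dye, which can raise particle brightness and reduce background together.

1. Each concentrate will be washed three times on a 100 kDa filter with 0.02 µm-filtered PBS.
2. All solutions will be bubbled with argon. This maintains Cu(I) through the long incubation and should restrain oxidative DNA damage.
3. Fresh cocktail will bring each reaction to about 250 µL, with final concentrations of 0.1 µM AF647-picolyl-azide, 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine and 25 mM sodium ascorbate.
4. Closed tubes with little headspace will stand for six hours in darkness at room temperature.
5. Reagents will be removed on 100 kDa filters. Particles will be counterstained with SYBR Gold, stored at 4 °C and sorted within 12 hours.
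6. Gates will be drawn on AF647 versus side scatter using each tank's HPG-free companion, clicked for the same duration. That control also exposes chlorophyll fluorescence. Microscopy will verify that collected particles carry both stains.
7. Equal numbers of particles will undergo liquid nitrogen freezing, alkaline lysis and multiple displacement amplification. Viral contigs will be compared between temperatures at equal sequencing depth, with tanks as replicates.

Six hours is not an established optimum, and this water and instrument are untested. A pilot will therefore divide labeled and control concentrates between 30 minutes and six hours, comparing separation at fixed settings and contig recovery at matched particle number and depth. The shorter time will be adopted only if it adequately resolves the labeled population. Conclusions will not extend to RNA viruses or genomes below 10 kb, which are poorly recovered.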